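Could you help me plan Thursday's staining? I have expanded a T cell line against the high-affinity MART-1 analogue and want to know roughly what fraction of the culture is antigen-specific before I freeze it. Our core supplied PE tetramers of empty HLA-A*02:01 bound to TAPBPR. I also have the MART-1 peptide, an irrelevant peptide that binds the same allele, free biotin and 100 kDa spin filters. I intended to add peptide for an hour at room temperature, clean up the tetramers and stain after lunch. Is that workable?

Yes, it is. An hour falls short with mouse H-2Dd, which loads so slowly that TAPBPR stays attached through the washes and weakens staining. That molecule needs a night at 4 °C, and I would start an untested allele the same way. Yours is HLA-A*02:01, which can release TAPBPR within an hour at room temperature when given a good binder, so keep your schedule.

1. Work out the amount of MHC monomer in each of two aliquots, counting four monomers per tetramer if the core quoted a tetramer concentration.
2. Add MART-1 peptide to one aliquot and the irrelevant peptide to the other, each at a tenfold molar excess over monomer. For example, 100 pmol of monomer needs 1 nmol of peptide. Leave both in the dark for one hour at room temperature.
3. Add a tenfold molar excess of biotin to occupy spare streptavidin sites, and allow another hour at room temperature.
4. Transfer each preparation to its own 100 kDa filter and wash with about 1,000 volumes of PBS. Released TAPBPR, spare peptide and biotin pass through, while the tetramers stay behind.
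5. Run a little retained material on SDS-PAGE beside the unloaded stock as your ordinary batch check. The stock will contain TAPBPR at about 45–50 kDa, and the loaded samples should lack it. You can harvest the cells while the gel runs.
6. Stain with a short dilution series of each tetramer, adding a CD8 antibody and a viability dye. Include a refolded MART-1 tetramer if the core has one.
7. Gate on live, single CD8 cells and set the positive boundary using the irrelevant-peptide sample. Report the positive fraction at a concentration where it has levelled off and background is still low.

Leftover tetramer will keep for up to three weeks at 4 °C, protected from light.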